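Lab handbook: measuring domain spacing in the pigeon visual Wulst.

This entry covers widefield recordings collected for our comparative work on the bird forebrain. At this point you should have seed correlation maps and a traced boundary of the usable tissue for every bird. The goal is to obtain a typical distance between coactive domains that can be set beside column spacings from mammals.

1. Inspect broadly filtered maps for repeated patches and a rebound in correlation with distance. We cannot assume modularity here, and tight filtering can imitate it.

2. Fit Morlet wavelets across seeds and average the best wavelengths per bird. Treat these as provisional, because the traced edge alone can produce plausible, repeatable values.

3. Above all, fill each bird's boundary with a constant correlation and fit it identically. This shows what the software reports without domains. If it subtracts the mean, use a smooth, nonperiodic decay with matched noise, because a constant would disappear.

4. Test real against control values with a paired test, since each bird has its own boundary. Record both and the confidence interval of their difference.

5. Refit clearly modular maps inside the pigeon boundaries, because the field might be too small to reveal comparable domains.

6. Enter a spacing in the species table only if patches repeat and the estimates differ from their controls. Otherwise enter "not established", since real domains could be hidden or happen to match the control wavelength.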